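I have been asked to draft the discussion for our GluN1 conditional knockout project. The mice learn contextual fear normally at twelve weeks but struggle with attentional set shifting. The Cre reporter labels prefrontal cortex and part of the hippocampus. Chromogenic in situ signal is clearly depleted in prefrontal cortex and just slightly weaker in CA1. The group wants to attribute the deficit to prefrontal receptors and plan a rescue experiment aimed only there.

Recombination happens one cell at a time, and a packed layer can stain almost normally with around half its neurons lacking NMDA currents. That figure rests on little evidence and may not fit our line, but Cre reaches our CA1, so I cannot yet exclude a hippocampal contribution. The remaining cells might suffice for fear learning.

Before choosing the rescue site, I need counts from CA1 and from superficial and deep prefrontal layers, in several twelve-week-old mutants and floxed controls. Mean currents would conceal the mixture.

I will record spontaneous events near −77 mV without magnesium, with 15 µM glycine and GABA receptor blockers. Slow events that persist in 20 µM NBQX and vanish in 50 µM D-AP5 make a cell positive. Clear fast events alone, all removed by NBQX, make it negative. Controls should be essentially all positive.

For each site I will calculate the negative fraction and an exact binomial interval, allowing for clustering by mouse. Meanwhile, my draft will say that substantial mosaic hippocampal deletion remains possible and untested.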